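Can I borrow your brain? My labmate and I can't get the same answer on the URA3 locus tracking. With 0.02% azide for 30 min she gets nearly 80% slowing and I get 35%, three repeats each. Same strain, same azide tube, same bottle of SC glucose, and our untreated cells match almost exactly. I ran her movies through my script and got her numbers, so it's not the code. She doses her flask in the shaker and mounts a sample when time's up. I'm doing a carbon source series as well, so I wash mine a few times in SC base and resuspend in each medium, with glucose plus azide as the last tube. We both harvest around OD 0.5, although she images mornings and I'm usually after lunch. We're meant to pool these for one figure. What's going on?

My best bet is your washing. Azide added straight to a growing culture slows chromatin much more than the same dose after a sugar-free wash, even with glucose restored. Direct addition probably acidifies the cytosol more, though why washing protects cells is unclear.

The next candidate is medium pH. She adds azide to medium that the cells have already acidified, while you add it to fresh SC. Azide enters as uncharged hydrazoic acid (pKa about 4.7), so the same dose can hit harder in her flask. Untreated cells regulate their internal pH, so your controls would still match. Less likely is a difference in temperature or aeration between her shaker and your tubes. Time of day comes last.

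Measure the pH of both media, then split one culture four ways, keeping all on the shaker with azide for 30 minutes:

1. Dose it directly, as she does.
2. Wash as usual and resuspend in fresh SC glucose.
3. Wash and resuspend in the culture's own filtered medium.
4. Wash and resuspend in fresh SC glucose adjusted to the spent medium's pH.

If all the washed samples respond weakly, it's the washing. If 3 and 4 match 1, it's medium pH. If all four agree, compare incubation and mounting side by side.

Don't pool the existing data. Repeat with one protocol in buffered medium, say 50 mM citrate phosphate at pH 5, and buffer your carbon series too. I'd use yours, since it matches the series, with fixed wash number and timing and a washed, refed control. Before attributing the slowing to ATP loss, measure ATP by luciferase and cytosolic pH with pHluorin.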